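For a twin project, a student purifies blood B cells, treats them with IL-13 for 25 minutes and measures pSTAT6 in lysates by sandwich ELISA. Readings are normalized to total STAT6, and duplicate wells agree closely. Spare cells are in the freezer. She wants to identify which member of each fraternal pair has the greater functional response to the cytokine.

**1. Does the higher ELISA reading identify the more responsive twin?**

It may not. Siblings can differ in IL-13Rα1-LOR1a, a receptor variant lacking part of its cytoplasmic tail. This variant still generates pSTAT6, but it activates many genes poorly and interferes with the intact receptor. Neither tight duplicates nor normalization to total STAT6 reveals that interference.

**2. What should decide the comparison?**

She should use a downstream outcome. Each twin's B cells go into two cultures, one with 20 ng/mL IL-13 and one without. About 24 hours later, she measures the CD23-positive percentage among viable CD19-positive cells by flow cytometry. The twin with the larger treated-minus-untreated difference ranks higher. Both cultures must be harvested together, because resting cells lose CD23 after plating.

**3. What is the ELISA still good for?**

It helps interpret weak induction. Strong phosphorylation then points to a downstream block, whereas weak phosphorylation could also mean damaged cells. Because the mechanism has been examined in few people, she should confirm any reversed pair with a new thaw.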